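A cell biologist would naturally assume that if the calcium-binding drug BAPTA-AM stops cells destroying damaged mitochondria, that particular job needs calcium. At the usual dose, however, the drug also halts the cell's general recycling system, exaggerating the specific need.

Likewise, fewer DNA particles inside cells treated with an uptake inhibitor suggests blocked entry. But fewer may have stuck to the surface in the first place, for unknown reasons. In each case, two processes are disturbed and one takes all the blame.

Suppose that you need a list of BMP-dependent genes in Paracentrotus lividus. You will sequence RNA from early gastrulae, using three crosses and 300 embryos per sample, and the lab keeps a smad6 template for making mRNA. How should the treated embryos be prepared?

Here the bystander, like recycling or attachment, is Nodal signalling, which Smad6 probably inhibits through related Smad proteins. If it is affected, ventral Nodal targets will enter your list as BMP-dependent genes.

Smad6 is BMP-selective only at low doses. Under about 180 µg/ml, the ciliary band marker onecut/hnf6 expands dorsally. Over about 220, Nodal targets are lost too, and it occupies the whole ectoderm.

1. Inject a series covering both ranges, keeping the volume constant.
2. At every dose, use in situ hybridization to score dorsal msx, ventral chordin at swimming blastula, and onecut/hnf6 at gastrula.
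3. Compare with BMP2/4 morphants, which keep ventral markers, and Nodal morphants, which lose them.
4. Sequence embryos given a dose that eliminates msx while sparing chordin.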